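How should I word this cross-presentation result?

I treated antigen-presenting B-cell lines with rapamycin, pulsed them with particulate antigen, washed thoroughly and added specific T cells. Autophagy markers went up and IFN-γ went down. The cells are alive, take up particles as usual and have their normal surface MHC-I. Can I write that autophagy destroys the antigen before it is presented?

Best answer: That sentence would blame processing for what may be general suppression. Rapamycin can also reduce responses to minimal peptide, which requires no processing, despite washing and reassuring checks like yours. A decrease is the outcome to plan for, although the supporting evidence is thin.

Repeat with peptide alongside particles in every condition, choosing amounts that give comparable responses below the plateau. Calculate each antigen's drug/vehicle ratio, then test ln(particle ratio / peptide ratio) against zero across experiments. Reserve the word "processing" for a difference unexplained by uptake. If both drop alike, report probable general suppression.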